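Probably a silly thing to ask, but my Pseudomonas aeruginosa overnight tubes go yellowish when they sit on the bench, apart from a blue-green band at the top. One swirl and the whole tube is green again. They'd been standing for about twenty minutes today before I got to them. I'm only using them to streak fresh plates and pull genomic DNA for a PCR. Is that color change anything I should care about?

No, that's normal, and your cultures are fine for both jobs. The blue-green pigment is pyocyanin, which is blue when oxidized and colorless when reduced. A dense culture uses up its dissolved oxygen within minutes of standing, and the cells then reduce the pigment, leaving the yellow of the broth and any pyoverdine. The top stays blue-green because it touches air, and swirling reoxidizes the rest.

Twenty minutes on the bench won't affect your streaks or genomic DNA. Just swirl to resuspend, streak a loopful, and pellet about 0.5 to 1 mL for the prep. Most of the pigment leaves with the supernatant. If the pellet is slimy, use fewer cells and wash once in PBS so that it doesn't clog a column.

Standing time would only matter if you later measured something sensitive to oxygen, such as gene expression, in which case you should harvest straight from the shaker.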